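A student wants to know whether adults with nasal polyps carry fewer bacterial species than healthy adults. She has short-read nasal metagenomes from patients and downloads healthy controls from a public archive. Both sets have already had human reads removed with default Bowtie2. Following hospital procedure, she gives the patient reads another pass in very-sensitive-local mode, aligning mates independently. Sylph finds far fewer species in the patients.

Question 1. What could produce this gap without any effect of polyps?

Answer. The extra pass could. It can lower nasal Sylph richness by something like two-thirds, even in previously cleaned data. Short local matches may remove bacterial reads, or the filter may remove human reads that supported false species. The balance is unknown, and the size may differ for other sites or profilers.

Question 2. Would good retention of simulated viral reads, or a small Bray-Curtis change after filtering, rule that out?

Answer. Neither would. Viral retention does not test whether scarce bacteria remain detectable. Bray-Curtis is weighted by abundance, so many rare species can disappear with little effect on it.

Question 3. How should she redo the analysis?

Answer. Starting before the extra pass, she should process patients and controls against T2T-CHM13 under both default end-to-end and sensitive, unpaired settings, retaining pairs with two surviving mates. After identical profiling, she should compute each person's loss as 1 − (sensitive count / default count). She should then test patients against controls under each filter and report whether the gap holds in both.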